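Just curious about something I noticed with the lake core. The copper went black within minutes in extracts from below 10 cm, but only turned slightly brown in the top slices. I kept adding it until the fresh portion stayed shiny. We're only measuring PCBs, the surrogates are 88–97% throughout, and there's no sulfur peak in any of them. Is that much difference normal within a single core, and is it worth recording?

Yes, that's normal. Surface sediment is usually more oxidized, while deeper layers accumulate reduced sulfur, including the elemental sulfur that blackens copper. The change can be quite sharp.

Adding copper until it stays shiny was the right approach, and with those surrogates and no sulfur peak, there's nothing to fix.

It's worth a line in your notes giving the depth of the change, roughly how much copper each slice needed, and any matching change in sediment color. Treat it as a qualitative hint about redox conditions or depositional history, since drying and storage also affect elemental sulfur. For the next core, you can simply start the deeper slices with more copper.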